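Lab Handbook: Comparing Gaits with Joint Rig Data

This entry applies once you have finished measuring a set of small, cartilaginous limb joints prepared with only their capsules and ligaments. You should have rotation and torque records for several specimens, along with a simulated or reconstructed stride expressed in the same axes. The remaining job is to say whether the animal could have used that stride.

1. Never reject a stride merely for leaving the cadaver range. Normal walking can exceed even careful measurements by something like 20°. That figure has slender support, so do not make it a cutoff.
2. Obtain living bone poses for the full cycle wherever possible, preferably by biplanar X-ray. They are the best reference, because animals need not move in the middle of their passive range.
3. Record every specimen's endpoints with the other two rotations, because totals conceal shifts.
4. Review coverage and torque near questionable poses, because a boundary may only mark where the operator stopped. Push spare specimens harder, discarding trials that loosen or tear tissue.
5. Calculate arccos((trace(AᵀB) − 1)/2) between the proposed and nearest measured rotation matrices, because Euler angles distort distance.
6. Measure how far each cadaver exceeds the rest, because individuals can differ by tens of degrees. A similar excess cannot exclude your stride. This check misses undersampling common to all specimens.
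7. Report simulations under measured and widened limits, because the limits are uncertain.
8. Reject poses involving interpenetration, disarticulation or implausibly large excesses, because individual variation cannot explain them.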